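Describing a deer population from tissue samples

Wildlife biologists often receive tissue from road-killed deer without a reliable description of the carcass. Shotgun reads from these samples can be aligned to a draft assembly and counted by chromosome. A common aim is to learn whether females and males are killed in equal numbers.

The customary approach applies human cutoffs to Rx, the mean ratio of X coverage to each autosome's coverage, but imperfect references may depress it and leave females unassigned at any depth. Sheep on Oar_v4.0 fall near 0.74 and 0.42, so ewes miss the human 0.80 threshold. Instead, plot identically processed deer, confirm two clusters roughly twofold apart, and place two cutoffs between them. Call XX when Rx ± 1.96 standard errors lies wholly above both, and XY when wholly below both. The provisional sheep cutoffs are 0.65 and 0.50. Deer need their own, checked against known-sex animals.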